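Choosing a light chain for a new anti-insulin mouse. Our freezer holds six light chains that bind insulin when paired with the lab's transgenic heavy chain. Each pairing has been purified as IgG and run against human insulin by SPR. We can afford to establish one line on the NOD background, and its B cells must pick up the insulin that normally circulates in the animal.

Make this choice from binding measured on B cells. Soluble affinity can put receptors in the wrong order, even for monomeric insulin at equal receptor density. Treat severalfold SPR gaps as unresolved.

1. Transduce each light chain into IL-7-cultured marrow from RAG-deficient, heavy-chain transgenic mice. These cells cannot rearrange competing receptors. Include a nonbinding pairing to define background.

2. Stain surface immunoglobulin with a Fab and apply one narrow gate throughout. The Fab avoids crosslinking, and the gate stops high expression from passing for strong binding.

3. Titrate singly biotinylated insulin from 0.1 nM to 10 µM. Include mouse insulin, because that is what the cells will encounter. Read the highest doses cautiously, since insulin self-associates at micromolar concentrations.

4. Repeat with unlabeled insulin and a noncompeting detection antibody, in case biotin alters binding. Keep washes quick and identically timed, because the signal also depends on retention. Subtract background and divide by the saturated value to obtain occupancy.

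5. Load labeled insulin, then add excess unlabeled insulin to block rebinding. Fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

6. Rank by occupancy near physiological concentration, with half-life as support. **If SPR disagrees, follow the cells**, because the mouse will use the membrane form.

7. Confirm signaling by preloading low-nanomolar biotinylated insulin, adding avidin, and recording calcium alongside an anti-IgM positive control. Do not rank on high-dose soluble insulin, which can favor a receptor that releases antigen faster.

8. Before making the line, transfer cells into NOD hosts. After about a week, stain spleen and pancreatic lymph node cells for bound insulin, since capture can depend on the strain.

Rank reversal rests on very few clones. Its cause is unknown, and isotype or SPR error may contribute, so do not assume that membrane expression always improves binding.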